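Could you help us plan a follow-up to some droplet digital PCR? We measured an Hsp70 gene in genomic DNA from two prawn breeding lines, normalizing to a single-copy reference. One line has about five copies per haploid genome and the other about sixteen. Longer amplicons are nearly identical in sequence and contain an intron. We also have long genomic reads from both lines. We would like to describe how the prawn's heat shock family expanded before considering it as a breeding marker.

Most people would first repeat the assay with new primers. That could confirm the number, but it cannot show what carries the copies. A large integrated DNA virus can bring one host-like Hsp70, intron included, with every insertion.

Start by extracting reads containing your target, aligning their flanks and comparing them with known viral and repeat sequences. If similarity continues through neighboring genes, extend a consensus to both termini, aiming for three loci throughout and allowing hundreds of kilobases. Use protein and profile searches to seek viral polymerase, capsid and envelope genes.

Then compare the element's abundance with the gene's. Assemble each line, map the consensus back and divide total nonoverlapping matched length by consensus length. Check this against half the element-host junction count. A droplet assay for the element's polymerase offers another estimate.

If the lines differ by about eleven elements, that could explain your whole difference, but confirm that the Hsp70 copies lie inside them. Report viral and unresolved copies separately, and assess only the remainder as host duplications.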